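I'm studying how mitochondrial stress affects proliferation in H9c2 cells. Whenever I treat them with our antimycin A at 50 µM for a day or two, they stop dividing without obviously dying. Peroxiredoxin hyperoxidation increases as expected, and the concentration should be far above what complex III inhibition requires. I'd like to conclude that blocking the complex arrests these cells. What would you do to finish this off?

Get about three different lots of antimycin, from no fewer than two companies, and test them head to head before drawing that conclusion. Include your present material. The reagent is a fermentation-derived blend, and an arrest at 50 µM can belong to a single lot. Others may leave H9c2 cells dividing with just as much hyperoxidation. Exceeding the saturating dose gives extra activities room to appear, and repeating the treatment simply reproduces them.

In each repeat, titrate every lot against vehicle, leaving space for normal growth. Follow oxygen consumption through to harvest. Score EdU uptake and doublings, log2(final count/initial count), and keep the lots separate in your report. Work in one serum batch, then confirm with another.

Should all lots halt division where they halt respiration, your interpretation is supported, and myxothiazol would strengthen it. Should any stop respiration throughout while cells carry on dividing, the block is not enough under your conditions. There is too little evidence to say how likely that outcome is, so check before you write.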